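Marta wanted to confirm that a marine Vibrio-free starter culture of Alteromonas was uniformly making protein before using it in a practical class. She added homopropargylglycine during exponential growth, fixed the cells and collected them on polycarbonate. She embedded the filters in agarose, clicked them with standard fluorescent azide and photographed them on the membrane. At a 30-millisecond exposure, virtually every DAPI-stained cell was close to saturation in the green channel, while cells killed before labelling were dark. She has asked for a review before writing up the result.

Accept the result and keep the protocol as it is. Marta should report the number of cells with both DAPI and green signals divided by the total DAPI count, using the same exposure for live and killed samples and a threshold that leaves under 2% of killed cells positive.

Her preparation would deserve a second look if the cells were barely labelled, as in deep seawater given nanomolar substrate. In such material, the extra background from agarose and the membrane hides weak signals, and standard azide leaves many cells below detection. The remedy there is to click bare filters with picolyl azide, embed afterwards and transfer the cells to gelatine-coated glass.

Here, however, virtually every cell approaches saturation within 30 milliseconds, and the controls are dark. There is no sizeable pool of apparently negative cells for a more sensitive method to recover. Changing the azide would leave her conclusion the same, and transfer would add handling and a chance of losing cells. The culture can be described as almost uniformly active.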